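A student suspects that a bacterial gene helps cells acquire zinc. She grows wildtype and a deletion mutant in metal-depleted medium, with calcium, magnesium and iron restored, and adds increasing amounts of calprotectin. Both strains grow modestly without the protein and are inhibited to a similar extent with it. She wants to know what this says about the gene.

**1. Do the matching curves rule out a role in zinc uptake?**

No. Her medium lacks manganese too, and calprotectin sequesters what remains of both metals. A working zinc importer gives little advantage to a cell that has stopped growing for want of manganese, so the strains can look alike.

**2. How should she set up the deciding experiment?**

She should run her main dose series with 25 µM manganese and no added zinc. To verify the excess, she divides the highest calprotectin dose in µg/mL by 24. For 360 µg/mL, that gives 15 µM manganese bound and about 10 µM spare. Findings vary between laboratories, so she should pilot the manganese level and doses in her organism.

**3. What outcome would support her idea?**

With growth at 10–12 hours normalized to each strain's calprotectin-free wells in the same medium, the mutant should do worse than wildtype. Adding 25 µM zinc should close that gap. The gap is essential evidence, because zinc can rescue growth simply by saturating calprotectin, including its manganese site.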